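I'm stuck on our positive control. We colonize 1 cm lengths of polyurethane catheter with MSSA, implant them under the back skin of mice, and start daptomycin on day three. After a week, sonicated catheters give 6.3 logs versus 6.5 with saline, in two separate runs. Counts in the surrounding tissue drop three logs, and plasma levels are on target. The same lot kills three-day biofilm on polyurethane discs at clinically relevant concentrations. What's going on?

My best bet is that the survivors are in the lumen. A subcutaneous segment has no flow and plugs with host tissue and immune cells, so highly protein-bound daptomycin can clear tissue while barely reaching the inside. Alternatively, biofilm grown in the animal may simply be more tolerant than on your discs. Selected resistance is less likely, but check explant MICs with 50 mg/L calcium.

To distinguish these, compare intact segments with ones split lengthwise before colonization, each with saline controls. Implant the split pieces with the opened lumen facing down against the underlying tissue, and check that none has flipped before closing. If only the split pieces respond, access is the likely problem, and you can switch to those or solid rods, though neither shows that a drug clears a closed device.

If both fail, add rifampicin at 10 to 25 mg/kg twice daily, which is a more dependable positive control anyway, or start treatment at 24 hours. Include a pretreatment harvest so you can measure actual killing.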